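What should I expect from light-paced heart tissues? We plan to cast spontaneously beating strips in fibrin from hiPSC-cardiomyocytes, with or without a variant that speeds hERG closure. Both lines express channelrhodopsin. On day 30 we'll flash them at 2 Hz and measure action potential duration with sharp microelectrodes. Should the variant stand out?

Best answer: Notice that you will only see the tissue while your apparatus is acting on it. A measuring aid can shift a living process without any visible harm, and giving it to all groups doesn't restore the natural value. In fly pupae, the actin reporter GMA-GFP changes how fast fat cells migrate, for unknown reasons, although the images look normal. Finding that out takes animals without the reporter.

Here the flashes decide when each beat begins. In electrically paced clusters, this can mask a duration difference, probably because the variant's drift towards a more depolarised voltage late in diastole is cut short. I'd suspect the same with light, so the variant might look normal, though I can't say by how much the gap would shrink.

Start each impalement with 1–2 minutes in the dark. Average at least ten stable beats for duration, take-off voltage and upstroke velocity, and compare strips at overlapping cycle lengths. Then flash at 1 Hz, or the slowest rate that controls both lines, and count capture failures, because 2 Hz may selectively discard long action potentials. If masking occurs, duration and take-off differences seen in the dark should narrow under the flashes.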